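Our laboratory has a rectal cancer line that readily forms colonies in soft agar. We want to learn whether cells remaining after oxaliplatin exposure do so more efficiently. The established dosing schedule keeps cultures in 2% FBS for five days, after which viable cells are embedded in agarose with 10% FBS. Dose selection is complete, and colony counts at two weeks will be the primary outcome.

The natural first analysis would divide survivor colony counts by those of vehicle cells kept in 2% FBS. However, days in reduced serum can nearly eliminate parental colony formation without rescue by serum in the agar. A large ratio could then arise with no newly acquired ability.

We will therefore run oxaliplatin and vehicle in both 2% and 10% FBS, matching serum history within pairs from seeding. After identical harvests, we will plate equal viable numbers in triplicate without excluding large cells. Our estimate will be treated minus vehicle colonies per viable cell plated, calculated separately for each serum level.

Growth of full-serum controls alongside failure of viable low-serum controls will indicate a suppressed baseline. Failure of both will prompt checks of the cells and gel. An advantage over only the low-serum control will be reported as specific to that condition, while increases at both levels will support a broader gain.

Suppression has not been established across lines, so we will pilot both untreated precultures and drop the extra arms if they agree.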